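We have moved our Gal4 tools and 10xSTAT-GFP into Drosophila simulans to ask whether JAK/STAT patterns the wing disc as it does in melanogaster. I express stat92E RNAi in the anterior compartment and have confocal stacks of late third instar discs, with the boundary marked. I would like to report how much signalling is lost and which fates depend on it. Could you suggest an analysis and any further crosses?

The usual analysis divides anterior GFP by posterior GFP, which assumes that the posterior is normal. In melanogaster wing discs it is not. JAK/STAT restricts expression of its own ligand, Unpaired (Upd), so cells depleted of Stat92E or Domeless (Dome) make extra ligand. Their posterior neighbours respond, sometimes enough to change fate. The ratio hides this rise and overstates the knockdown. You will need to check whether simulans behaves likewise.

1. Add a cross expressing dominant-negative Dome anteriorly. This matters most, because the inhibitor determines what the neighbours receive. The receptor lacks its intracellular domain and traps Upd, whereas RNAi lets it escape. Prefer it for local inhibition, accepting a possibly milder block.

2. Image separate driver-only discs at the same stage and settings. Subtract background, then divide experimental anterior by control anterior, and experimental posterior by control posterior. If the feedback is conserved, RNAi should give values below and above one, respectively.

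3. Follow upd by in situ hybridization through third instar. In melanogaster, broad distal expression resolves into five hinge spots. Look for stronger, unresolved expression under RNAi. If you can make stat92E mutant clones, check whether they retain upd in the pouch.

4. Score the posterior for reduced mirror and ectopic Nubbin. Wing tissue appearing there could reflect excess signalling.

5. Compare dome RNAi with and without the trap, using a hairpin against the deleted intracellular region so that the trap is spared. Ectopic wings caused by escaping ligand should disappear.

Do not use a posterior driver as a symmetrical control, since posterior cells in melanogaster need the pathway to offset Engrailed's effects on survival and cycling. Finally, the size and range of the neighbour effect are not established, so measure both, and avoid claiming that Stat92E represses upd directly.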